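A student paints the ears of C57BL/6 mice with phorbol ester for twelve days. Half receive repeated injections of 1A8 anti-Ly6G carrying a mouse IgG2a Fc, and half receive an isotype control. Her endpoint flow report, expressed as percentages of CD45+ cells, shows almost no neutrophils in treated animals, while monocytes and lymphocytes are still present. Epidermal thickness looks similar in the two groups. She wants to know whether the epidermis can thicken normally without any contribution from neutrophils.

A quick verdict that neutrophils play no part would wrongly treat "other cells survived" as "other cells were unchanged."

**1. What could her check have missed?**

It could have missed a gain. Murinized 1A8 can eliminate neutrophils while increasing monocytes in blood and inflamed skin, and these might supply the missing inflammation. Her percentages cannot settle this, since removing a fraction f of leukocytes multiplies every remaining share by 1/(1−f).

**2. How should she validate the treatment?**

Each depleting antibody needs its own inflamed, isotype-matched group. She should take blood at baseline, 24 hours after every injection and just before the next, and collect ears at the endpoint.

Injected antibody masks Ly6G, so she should identify neutrophils among live CD45+ CD11b+ cells as Ly6C-intermediate, Siglec-F-negative and, in blood, CD115-negative. Monocytes are CD115-positive in blood and Ly6C-high in skin.

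She should count both per microliter and per ear, then calculate treated-to-control ratios with confidence intervals. Neutrophils must stay down, and monocytes must show no material change at either site relative to control variability. A wide interval does not demonstrate stability.

**3. What should she do if monocytes have increased?**

Before interpreting thickness, she should repeat with another regimen, such as rat 1A8, and recount both populations. The rat antibody may deplete poorly, especially in her strain or over long courses, and may not spare monocytes. If it fails, she can use genetic neutropenia with the same checks.

No effect under either regimen argues against a neutrophil role, provided both substantially lowered skin neutrophils. A shared effect supports one. An effect with rat antibody alone suggests monocyte compensation, whereas one with murinized antibody alone could reflect deeper depletion or monocytosis.

The evidence for the rise is limited, and it has not been shown to alter thickening, so her own counts must guide her.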